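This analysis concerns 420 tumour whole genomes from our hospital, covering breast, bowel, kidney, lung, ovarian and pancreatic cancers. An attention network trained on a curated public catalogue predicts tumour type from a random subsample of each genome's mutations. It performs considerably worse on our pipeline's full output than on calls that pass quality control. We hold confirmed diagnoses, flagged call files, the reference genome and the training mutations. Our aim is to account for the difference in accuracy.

The decisive test will be to remove one suspected artefact at a time, leave all other failed calls in place, and rescore. A comparison of full and filtered output alone cannot show whether the damage is concentrated. One context-specific false substitution can cause most of it, probably because it displaces real mutations from each subsample and shifts predictions consistently. Recovery of roughly four-fifths of the gap is plausible, but support for that size is limited, so we will estimate it ourselves.

We will first set aside a third of the tumours, stratified by diagnosis, and then proceed as follows.

1. We will lock the network's weights and score the remaining tumours on unfiltered and filtered calls. Every accuracy will be averaged over 20 runs to smooth out subsampling.
2. For each cancer type, we will build 96-class trinucleotide spectra from failed calls, passing calls and the catalogue. Classes will be ranked by their excess among failed calls, with priority for those raised in unrelated cancers.
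3. We will examine the reference genome around the highest-ranked classes, paying particular attention to guanine runs and other single-base repeats.
4. Each candidate will be defined by its substitution together with filter flags or repeat context, so that genuine mutations of that class survive. After removing it alone, we will report the share recovered as (accuracy after removal − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy).
5. We will retest the strongest candidate in the reserved third. As a control, we will remove the same number of failed calls from other classes, which separates the candidate's effect from that of simply having fewer errors.
6. Should no candidate stand out, we will remove them cumulatively in rank order.

Whatever the outcome, operational predictions will use every quality filter. We do not plan a change of architecture, since other model families are also vulnerable. Any deficit that persists after filtering will be examined separately for differences in callers or patient biology.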